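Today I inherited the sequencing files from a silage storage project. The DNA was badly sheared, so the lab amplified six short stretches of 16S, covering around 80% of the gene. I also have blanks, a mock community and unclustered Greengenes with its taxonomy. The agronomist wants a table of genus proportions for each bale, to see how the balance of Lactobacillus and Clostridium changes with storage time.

I need to be clear about what counts as a correct answer here. If I had to name the exact Greengenes entry behind each signal, I would be in difficulty, because most entries share their sequenced bases with another even across six regions. I would then have to count the unique entries before promising anything. But the requested table is by genus. Tied references from the same genus go into the same row, so choosing between them changes nothing. A single region is often enough at this rank, and I can use the ordinary workflow.

First, I will sort the reads by primer pair, trim the primers and remove poor-quality reads. I will look through the blanks for contaminants and check that each bale has adequate depth.

Second, I will extract the corresponding regions from the references, allowing about two mismatches per primer and keeping only the bases our reads reach. Recording which regions fail to amplify will stop me from mistaking a missing product for a missing organism.

Third, I will estimate one set of abundances per bale by maximum likelihood across all six regions, then add them up by genus. If an occasional assignment straddles genera, I will place it at the lowest shared rank, as in any taxonomic summary. I will also state the taxonomy version, since both of the genera of interest have been revised.

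Fourth, I will put the mock community through the same steps and check precision, recall and proportions at genus level. That tests the result the agronomist will actually use.

Finally, I will produce the table and plot the two genera against storage time, treating bales as the replicates and labelling the values as relative abundances. This job needs no census of unique entries and no extra sequencing to separate them.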